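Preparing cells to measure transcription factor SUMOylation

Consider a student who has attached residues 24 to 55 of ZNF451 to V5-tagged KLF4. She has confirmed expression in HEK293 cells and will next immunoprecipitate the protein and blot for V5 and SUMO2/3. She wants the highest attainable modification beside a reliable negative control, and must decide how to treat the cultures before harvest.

The cultures are best harvested untreated. Adding MG132 to protect conjugates is tempting, yet it can decrease modification by the fused module, probably by exhausting unconjugated SUMO2/3. The negative control must carry mutations in both SUMO-interacting motifs, since a single mutant that seems nearly dead in vitro can still function in cells.

The inhibitor effect rests on limited evidence and is not seen consistently across laboratories. The student should therefore compare the SUMO2/3-to-V5 ratio with and without MG132 in a separate experiment, adopting the drug only if it helps.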